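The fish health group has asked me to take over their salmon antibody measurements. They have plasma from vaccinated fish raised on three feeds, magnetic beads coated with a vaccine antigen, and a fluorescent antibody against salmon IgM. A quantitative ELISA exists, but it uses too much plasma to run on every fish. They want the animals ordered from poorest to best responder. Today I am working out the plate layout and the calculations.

Everything hangs on whether these fish share a maximum signal. In the usual model, signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope), with d the reciprocal dilution. Reporting EC50 alone throws Top away. With polyclonal plasma on beads, Top can vary by orders of magnitude, so I might be discarding the very thing that distinguishes good responders from poor ones.

I will start with a pilot covering the expected range of responses, diluted 1/25 and then fourfold to give eight points. Bare beads go in all wells. Each plate also gets a dilution series of pooled positive salmon plasma, which will expose drift and let me calibrate if we obtain a reference standard.

Next I will put the curves on one graph at their measured heights. Seeing each one flatten tells me little until I see where the others flatten. One shared plateau with sideways shifts would make EC50 acceptable. Widely separated plateaus would rule out both EC50 alone and any fit that forces one Top.

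In that case I will compute two scores. One is the trapezoidal area of coated-minus-bare signal against log dilution, using all eight points for every fish. The other is log(coated / bare) at a dilution that gives close to peak signal with tight replicates. My first candidate is 1/100, because stronger plasma risks extra noise and prozone. Should the best fish all hit the same bead or reader ceiling, I will dilute more.

Then I will run the ELISA on the pilot fish, calculate its Spearman correlation with both scores and with EC50, and see whether the plots bend over at the high end. The basis for this approach is narrow, and I cannot assume it transfers to salmon IgM. If the one-well score holds up as well as the area, the remaining fish need no titration. Either way, I can promise a ranking, but not that twice the signal means twice the antibody.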